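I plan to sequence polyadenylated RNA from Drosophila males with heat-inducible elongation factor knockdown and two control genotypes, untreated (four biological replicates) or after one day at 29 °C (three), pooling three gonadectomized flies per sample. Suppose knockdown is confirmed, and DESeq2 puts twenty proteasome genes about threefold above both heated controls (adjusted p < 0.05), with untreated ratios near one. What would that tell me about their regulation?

The comparison depends on what separates the heated knockdown flies from their controls, apart from the knockdown itself. A day at 29 °C could alter proteasome expression, but both controls receive that treatment too. Untreated ratios near one also argue against a standing effect of genetic background. A background-specific heat response remains possible, but it would have to produce a threefold difference from both controls under fairly mild warming, which is unlikely.

Normalisation is the error that need not cancel. DESeq2 assumes that the typical gene is unchanged, so if losing the elongation factor lowered most mRNAs, spared transcripts would appear induced. This matters most if your factor acts in transcription rather than translation. To explain the whole result, however, the typical transcript would have to fall by about two thirds across the sampled tissues while proteasome transcripts held steady. That is a lot to ask in one day, part of which is spent depleting existing protein. A smaller shift could affect the fold change without erasing it. You can check that other stable housekeeping transcripts have not risen alongside them, and add spike-ins per fly if you need absolute amounts.

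Having three heated and four untreated replicates changes precision, but does not create a coordinated threefold rise. It also cannot explain away the untreated result, since those groups are better replicated and their estimated ratios are themselves near one.

I would read this as coordinated upregulation of proteasome mRNAs in somatic tissue in response to the knockdown, beyond the effect of heat alone. A compensatory response to disturbed protein homeostasis, perhaps through CncC, is a reasonable hypothesis. Steady-state RNA does not show that the factor represses these genes directly, distinguish faster transcription from slower decay, or establish higher proteasome activity. Nascent RNA measurements and a CncC co-knockdown would address the mechanism.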